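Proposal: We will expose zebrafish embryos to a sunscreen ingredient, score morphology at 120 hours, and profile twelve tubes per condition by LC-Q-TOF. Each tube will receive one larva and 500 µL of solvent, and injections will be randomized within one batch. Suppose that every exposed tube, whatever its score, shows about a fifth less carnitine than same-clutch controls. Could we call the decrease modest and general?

Review: Instrument drift is the obvious worry, but random injection order keeps it from tracking treatment. I paused longer at "modest and general", because a strong response looks like that when merged with absent or opposite ones. In enzyme assays, a fluorescence rise from a shape change can probably be masked by a simultaneous fall as product leaves.

Pooling larvae can likewise bury a few badly affected animals, sometimes for no extra coverage, although labs differ on that and each should check its own instrument. But such dilution needs several animals in one measurement. Your tubes hold one each, and all would have moved alike. Keep the design and, given that result, report a modest decrease shared across the larvae sampled.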